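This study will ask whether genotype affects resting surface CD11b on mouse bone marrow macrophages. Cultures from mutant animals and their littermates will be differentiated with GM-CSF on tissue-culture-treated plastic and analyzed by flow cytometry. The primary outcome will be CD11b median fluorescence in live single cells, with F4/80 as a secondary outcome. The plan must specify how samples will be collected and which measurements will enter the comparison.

All primary samples will receive 10 minutes of room-temperature Accutase followed by gentle scraping, which yields CD11b intensity comparable to an EDTA harvest. We will avoid the longer digestion finished at 37°C because it shifts that intensity somewhat. Parallel dishes will be scraped after 15 minutes in EDTA on ice, and each marker will be compared between harvests within matched live-cell gates. A moderate F4/80 difference is expected. Any difference exceeding replicate variation will be reported as harvest-dependent, and genotypes will be compared using the room-temperature samples.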